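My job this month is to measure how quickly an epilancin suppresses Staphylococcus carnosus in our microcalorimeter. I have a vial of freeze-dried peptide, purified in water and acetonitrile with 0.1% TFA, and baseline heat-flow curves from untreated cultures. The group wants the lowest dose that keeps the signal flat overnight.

Reading heat still measures potency, so leftover trifluoroacetate could make this peptide seem much weaker. A trifluoroacetate-only ampoule would not reassure me, because it tests only the effect on the cells. I will first dissolve the powder in 2 mM HCl, freeze it and lyophilize it, at least three times over. After that I can make the water stock and measure its concentration. The evidence comes from epilancin 15X MICs, so I will run some untreated peptide at the same molarity, in replicate, to see how much it matters here.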